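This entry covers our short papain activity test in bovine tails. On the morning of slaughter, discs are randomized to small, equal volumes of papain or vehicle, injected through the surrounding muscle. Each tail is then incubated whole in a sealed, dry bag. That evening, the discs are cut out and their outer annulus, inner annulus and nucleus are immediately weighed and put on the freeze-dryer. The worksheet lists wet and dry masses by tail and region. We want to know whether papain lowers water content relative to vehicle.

Use the ordinary comparison of papain with vehicle. Day 0 discs become necessary when trimmed discs swell freely in medium, because control outer annulus can gain water and make unchanged treated tissue appear dehydrated. Here the discs remain within the tail and never enter a bath, so that source of water is absent.

1. Confirm that the samples reached constant mass, since residual moisture makes water content read too low.
2. Calculate water (%) = 100 × (wet − dry)/wet. Keep regions separate because their normal hydration differs.
3. Subtract vehicle from papain within each tail to remove variation between animals.
4. Report the mean differences with confidence intervals adjusted for testing three regions. An interval wholly below zero supports lower hydration with papain.

No extra group is needed for this test. Reports of control swelling are mixed even for cultured discs, so anyone adapting the procedure to incubation in medium should check for it by comparing vehicle discs with fresh discs from the same tails.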